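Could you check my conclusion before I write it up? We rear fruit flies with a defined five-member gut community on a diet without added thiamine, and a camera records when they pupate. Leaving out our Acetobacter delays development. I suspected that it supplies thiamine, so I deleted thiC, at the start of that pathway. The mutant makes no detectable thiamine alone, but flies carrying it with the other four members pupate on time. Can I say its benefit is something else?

Not yet. Neighbors or food may supply the pyrimidine intermediate HMP, which a thiC mutant can still turn into thiamine. Delete thiE, the later coupling step, in frame in the same parent, and compare pupation with all three strains in the full community. Also culture each with and without a noninhibitory dose of HMP, including solvent and cell-free controls, and measure thiamine and benefit to larvae. If only losing thiE delays pupation, and feeding rescues the thiC mutant but not the thiE mutant, your bacterium probably makes thiamine from borrowed precursor. Confirm by complementing thiE.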